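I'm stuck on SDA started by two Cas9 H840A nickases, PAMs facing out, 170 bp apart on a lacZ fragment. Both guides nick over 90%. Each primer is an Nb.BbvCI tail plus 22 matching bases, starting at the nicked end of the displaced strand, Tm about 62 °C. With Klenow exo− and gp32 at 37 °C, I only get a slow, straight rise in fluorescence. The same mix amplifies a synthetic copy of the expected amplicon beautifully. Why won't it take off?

My best bet is that your primers are too short at the 3′ end. The nick frees about 17 bases, so only five of your 22 reach beyond the flap. Cas9 stays bound after nicking and appears to stop Klenow arriving from the other site, so first-round strands lack the opposite flap sequence. The second primer has just those five bases to pair with, and copying stays linear. Your synthetic amplicon skips that step, so it clears the cycling chemistry, and PAMs out is correct for H840A.

Keep the tails and flap-binding segments, and extend both primers inwards until the overhang beyond the protospacer has a Tm above 50 °C on its own. That usually takes 15 to 25 bases, or roughly 30 to 40 matching bases in all. You need the margin over 37 °C because gp32 weakens pairing. The threshold is a rule of thumb, so compare two or three lengths.

If that doesn't fix it, I'd consider two other causes.

1. One flap primes poorly. Cas9 can trim the flap, so shorten any preincubation, and titrate gp32. Run each guide with only its own primer. If an end gives nothing above background, move that guide and its primer.

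2. Initiation is simply rare, and the slope is primer background. If the no-template trace looks the same, try tenfold more fragment and half as much primer. Check that the synthetic control still takes off at a few thousand copies, since a large input can hide weak amplification.

While you wait for primers, nick the fragment with both guides and split it three ways. Leave one part untreated, treat one with proteinase K and column-purify it, and heat one with the primers at 95 °C for three minutes, cooling before adding the proteins. Rescue by heating confirms an initiation problem. Rescue by cleanup too points to bound Cas9, although failure there is inconclusive because the flaps reanneal.

If only heating works, keep it as a fallback if your application allows.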